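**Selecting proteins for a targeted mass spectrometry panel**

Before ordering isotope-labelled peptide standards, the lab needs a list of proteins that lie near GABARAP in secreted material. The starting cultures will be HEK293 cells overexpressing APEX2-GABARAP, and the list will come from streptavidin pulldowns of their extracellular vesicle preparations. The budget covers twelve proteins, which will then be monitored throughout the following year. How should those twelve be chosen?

Most people would first add biotin-phenol and H2O2 to the dish and harvest vesicles afterwards. That labels these cells but leaves their vesicles without detectable biotinylation, so the panel would be chosen from pulldown background.

1. Harvest untreated medium after 48 h with exosome-depleted serum, because isolation must precede labelling.
2. Spin at 300 × g for 10 min and 2,000 × g for 20 min to remove cells and debris.
3. Concentrate tenfold (2,500 × g, 12 °C) and precipitate with ExoQuick-TC, leaving most of the medium behind.
4. Label the undisturbed pellet, starting with live-cell doses and times, and quench. This is the step that yields detectable signal. Treat cells separately.
5. Blot RIPA lysates beside a no-peroxide pellet for biotin, fusion, Alix, CD81 and calnexin to assess labelling and purity.
6. Analyse streptavidin eluates and flow-throughs, including an unlabelled pellet to identify naturally biotinylated proteins.
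7. Describe hits as belonging to the preparation, since precipitation also collects non-vesicular material.

Order standards for the twelve proteins most consistently enriched over both the flow-through and the unlabelled pulldown.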